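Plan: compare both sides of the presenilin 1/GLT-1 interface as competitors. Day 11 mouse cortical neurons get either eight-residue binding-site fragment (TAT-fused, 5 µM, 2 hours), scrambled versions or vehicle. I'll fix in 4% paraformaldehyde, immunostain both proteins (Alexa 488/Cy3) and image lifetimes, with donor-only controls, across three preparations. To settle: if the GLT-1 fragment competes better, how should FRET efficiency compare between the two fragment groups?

The lifetime of Alexa 488 shortens when Cy3 lies within roughly 10 nm, so efficiency, calculated as one minus the ratio of double-stained to donor-only lifetime, reports how much donor-labelled protein has a labelled partner close by. A competitor that separates presenilin 1 from GLT-1 removes acceptors from that range and lets the lifetime recover towards the donor-only value. If neither fragment competed, each should resemble its scramble and vehicle.

Injury could imitate competition, since cationic peptides carrying hydrophobic cargo can disturb membranes, redistribute proteins and raise autofluorescence. To reverse the ranking, however, damage would have to be substantial and differ between the fragments. Two hours at 5 µM is a modest exposure for short TAT fusions, and each scramble shares its fragment's charge and composition, so general toxicity should appear there too. Scrambles that match vehicle, together with intact neurites in the imaged cells, would leave injury an unlikely explanation.

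Acceptor availability could also affect the signal. Less Cy3 staining would lengthen the lifetime without any specific disruption, while chance neighbours in a crowded membrane could maintain some FRET after it. A large loss of protein within two hours is unlikely, and competition for an antibody would require its epitope to overlap the eight-residue fragment. Comparable staining intensities would address both possibilities. Chance proximity should mainly set a shared floor, narrowing the difference without reversing it.

If the GLT-1 fragment competes better, its group should therefore show lower FRET efficiency, and a longer donor lifetime, than the presenilin 1 fragment group. Vehicle and scrambles should have the highest efficiencies, with the presenilin 1 fragment intermediate if it competes at all. The comparison ranks effectiveness in cells at this dose, which includes uptake and stability as well as affinity.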